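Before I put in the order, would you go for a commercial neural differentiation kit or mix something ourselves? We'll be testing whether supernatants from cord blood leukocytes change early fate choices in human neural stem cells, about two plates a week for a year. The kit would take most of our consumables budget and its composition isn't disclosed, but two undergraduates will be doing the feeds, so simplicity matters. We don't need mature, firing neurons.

I'd mix your own. Kits are generally designed to push cells firmly towards one fate, which could swamp your supernatant effects, and undisclosed ingredients would make a negative result hard to interpret. The money is better spent on more donors.

Start with KnockOut DMEM/F-12, 2 mM GlutaMAX and 2% B27. Seed at about 50,000 cells per square centimetre on poly-L-ornithine and 10 µg/ml laminin, withdraw FGF2 and EGF the next day, and change half the medium every two to three days. Fix at days seven and 14 for DCX, GFAP, SOX2 and Ki67, counting total nuclei too, so that selective survival is less easily mistaken for a fate change.

The base matters: Neurobasal/B27 can hide differentiation responses to monocyte supernatants even while Ki67 falls. That may not hold for your line or cord blood cells, so pilot both bases with one supernatant batch. B27 contains antioxidants and corticosterone, which may dampen inflammatory effects, so also try N2 alone, though it can be too noisy for screening. Choose on responsiveness and well-to-well consistency as well as survival. If survival is poor, try equal parts DMEM/F12 and Neurobasal with N2 and 2% B27, then recheck responsiveness.

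Try supernatants at 10% and 25%, each matched with identically incubated cell-free leukocyte medium containing any stimulant you used. Collect them without serum if possible, because serum itself alters fate and can suppress early neuronal and glial progenitor markers. Wells with 10 µM DAPT or 10 to 20 ng/ml BMP4 will show whether your cells can shift towards neuronal or astroglial fates, respectively.

For the undergraduates, this can be as simple as a kit. Have one person prepare a bottle weekly from frozen supplement aliquots, freeze supernatants in single-feed portions, and feed on Monday, Wednesday and Friday. Reserve one lot of each supplement and bank enough cells to stay within a narrow passage range all year, ideally below 10, since later passages can lose their glial response while keeping their stem cell markers. Each student should feed whole plates, controls included, so that handling differences don't look like treatment effects.

A kit is the better buy if your line won't differentiate reliably in the pilot or you must match a collaborator's protocol. Even then, test the smallest pack first.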